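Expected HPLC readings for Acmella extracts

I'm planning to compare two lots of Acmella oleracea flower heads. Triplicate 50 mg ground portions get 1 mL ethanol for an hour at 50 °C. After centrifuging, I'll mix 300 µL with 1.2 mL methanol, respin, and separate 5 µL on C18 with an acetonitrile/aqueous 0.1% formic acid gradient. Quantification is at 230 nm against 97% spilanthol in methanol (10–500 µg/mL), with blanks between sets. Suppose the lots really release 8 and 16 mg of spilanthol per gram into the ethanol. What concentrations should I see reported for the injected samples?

I'll follow the mass through first. At 8 mg/g, 50 mg of powder releases 0.4 mg into 1 mL, giving 400 µg/mL, and the richer lot gives 800 µg/mL. Taking 300 µL to about 1.5 mL dilutes each fivefold. Liquid retained in the pellet doesn't matter, because I'm sampling a concentration.

Could the strong injection solvent distort the peak? With only 5 µL on an ordinary analytical C18 column and a well-retained compound, I'd expect little effect, and the methanol standards closely match the samples.

Could related alkamides add absorbance at 230 nm? They could if they coelute, but spilanthol usually dominates in these flower heads and a gradient separates most of the others. I'd roughly allow a few percent, far too little to obscure a twofold difference.

I should therefore see about 80 µg/mL and 160 µg/mL in the injected samples, corresponding to 0.4 and 0.8 µg on column, both comfortably within the calibration range. That assumes I correct the standards for their 97% purity, since otherwise the readings would be about 82 and 165 µg/mL. Dividing the corrected readings by ten returns 8 and 16 mg/g.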